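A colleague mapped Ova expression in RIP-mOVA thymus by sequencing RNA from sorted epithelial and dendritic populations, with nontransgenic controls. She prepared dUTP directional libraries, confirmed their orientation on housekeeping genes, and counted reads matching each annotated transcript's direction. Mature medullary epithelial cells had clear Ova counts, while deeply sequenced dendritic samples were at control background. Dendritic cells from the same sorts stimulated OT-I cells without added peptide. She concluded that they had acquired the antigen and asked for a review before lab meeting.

An Ova signal indicates coding message only when it comes from the sense strand. Ordinary qPCR and unstranded sequencing combine both orientations. This may explain why qPCR detects Ova in dendritic cells and other antigen-presenting subsets in RIP-mOVA thymus, yet only in mature medullary epithelium in RIP-OVAhi. Had she obtained positive dendritic samples with such an assay, she would need to resolve the strands before deciding whether the antigen was made or acquired.

Her libraries and counting were directional, however, so antisense RNA is already separated from her Ova counts. She also measured the relevant populations in her own line against nontransgenic cells, without assuming restriction from the promoter. Separate reverse transcriptions for each strand would repeat a distinction her data already make.

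Her reading stands. Cells with no detectable sense transcript presented the antigen without added peptide, which is the evidence needed for acquisition. She should show the normalized counts beside the T cell responses, state the library type, depth and sort purity, and present the conclusion for the subsets she tested.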